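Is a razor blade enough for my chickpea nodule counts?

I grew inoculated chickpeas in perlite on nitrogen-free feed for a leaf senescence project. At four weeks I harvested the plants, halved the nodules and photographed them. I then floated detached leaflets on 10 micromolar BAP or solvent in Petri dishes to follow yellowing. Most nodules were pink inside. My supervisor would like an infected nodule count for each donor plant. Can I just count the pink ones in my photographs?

Chickpea roots exposed to a cytokinin such as BAP can develop pseudonodules that are pink at maturity without housing any rhizobia. When plants have been grown that way, colour overcounts infection, and you need stained sections to find out which structures contain infected cells.

In your experiment, though, the BAP touched only detached leaflets after harvest. The nodules developed on untreated plants, so it cannot have induced any of them. Go ahead and count the pink ones.

For each donor, tally nodules with a pink or red interior, taking care to count each pair of halves once. Record the total too, and list white, green and decayed nodules separately, since young or senescent nodules can contain bacteria without being pink. Apply the same colour standard to every photograph, and mark any face hidden by glare as unreadable.

Describe the result as pink nodules per plant, used as the conventional indicator of established infection. It will not give you a nitrogen fixation rate, but it answers your supervisor's question without further bench work.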